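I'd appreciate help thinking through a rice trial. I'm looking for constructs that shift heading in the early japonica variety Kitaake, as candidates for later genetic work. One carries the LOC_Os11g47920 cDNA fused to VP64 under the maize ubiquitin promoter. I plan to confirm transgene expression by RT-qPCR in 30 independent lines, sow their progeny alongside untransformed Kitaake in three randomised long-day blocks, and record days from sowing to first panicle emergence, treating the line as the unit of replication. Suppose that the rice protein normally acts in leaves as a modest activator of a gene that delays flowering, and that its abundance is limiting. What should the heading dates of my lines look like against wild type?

Let's draw the chain first: our protein activates a floral repressor, and that repressor holds back heading. Because the protein is limiting, supplying more from the ubiquitin promoter, which is active in leaves, should raise repressor expression. Long days give us a suitable setting in which to see the delay.

Now we should ask whether VP64 could mislead us by giving the protein an activity it doesn't normally have. That would matter most if the native protein were a repressor, since the fusion could reverse its effect. Here we are adding an activation domain to an activator, so both push the same way. To overturn the prediction, the fusion would have to disable the protein or switch on flowering promoters strongly enough to outweigh its normal target, and nothing given points to either. VP64 may well exaggerate the delay, but that is acceptable in a screen for candidates.

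We should also consider what we are sowing. Progeny of primary transformants will segregate, and with a single insertion about a quarter will lack the transgene. That would dilute a line's mean shift by roughly a quarter if carriers behave alike, without changing its direction. Genotyping removes the dilution and gives us null siblings, which also control for tissue-culture effects. Those effects could shift an occasional line, but are unlikely to produce an expression-related delay across 30 independent ones.

So we expect most expressing lines to head later than untransformed Kitaake. Stronger expressers should generally be later, perhaps reaching a plateau, while silenced lines and null segregants should sit near wild type. We can't derive the number of days from these assumptions. The trial suits your purpose as planned, and knockouts or overexpression without VP64 can later establish how much the native protein contributes.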